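Two-enzyme DNA fingerprinting is supposed to reveal which Listeria innocua strains persist in a food plant. Certain clones never yield the second pattern, possibly because methylation protects their DNA, so requiring complete profiles makes established residents seem absent.

Drug-site mapping has a similar weakness. Sites count only when the drug displaces a light-activated probe, yet a real site may resist displacement, perhaps because the probe holds tighter. In both, failing to qualify gets mistaken for not existing.

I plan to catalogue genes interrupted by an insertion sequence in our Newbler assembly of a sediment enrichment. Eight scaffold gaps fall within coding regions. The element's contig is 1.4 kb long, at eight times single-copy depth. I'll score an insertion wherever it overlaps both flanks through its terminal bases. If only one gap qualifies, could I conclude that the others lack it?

I'd be inferring absence from one compulsory test, which undercounts any class unable to pass. Matching terminal bases are my equivalent of the second pattern or the displaced probe. A collapsed repeat often ends in DNA from just one locus, so a lone success is also compatible with all eight genes being interrupted.

I should reexamine the rejects by BLASTN, using 1,000 bases of each flank and accepting correctly oriented local overlaps above 95% identity. A leftover tip matching another gap's flank would support this explanation. Then comes a step neither parallel needs: I'll trim that tip, keep the gene's own sequence, merge each overlap once, and check the fill against mate-pair spacing before scoring it.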